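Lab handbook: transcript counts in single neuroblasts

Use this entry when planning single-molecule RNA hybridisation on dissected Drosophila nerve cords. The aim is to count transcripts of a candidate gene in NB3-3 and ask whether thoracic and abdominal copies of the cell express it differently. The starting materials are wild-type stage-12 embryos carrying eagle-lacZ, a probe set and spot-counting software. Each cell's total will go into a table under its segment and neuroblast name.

These counts arise in two stages: someone outlines and names a cell, and the software then totals the spots inside the outline. The name usually comes from Eagle signal and grid position, which is where a regional comparison goes wrong. At stage 12, the thorax has five Eagle-positive neuroblasts per hemisegment and the abdomen has four. The extra thoracic cell sits in row three, column three, where abdominal NB3-3 sits. However accurate the spot counts, outlines drawn at that position compare different stem cells.

1. **Plan channels for the reporter, Msh and Deadpan alongside the probe.** Msh matters most, because the extra cell expresses it and NB3-3 does not, whereas Eagle is present in both. Deadpan distinguishes neuroblasts from their progeny.
2. **Use stage-12 thoracic and typical abdominal segments.** All neuroblasts have formed by then. The pattern is not established for head or terminal segments, so leave those out of this comparison.
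3. **Set aside NB6-4 and NB7-3 at the rear of each hemisegment.** This narrows the choice to the anterior Eagle-positive cells. Abdominal NB6-4 belongs in the tally of four despite being a glial precursor.
4. **Outline the remaining Eagle-positive, Msh-negative neuroblast as NB3-3.** This rule holds in both regions, although the thoracic cell is one place further from the midline.
5. **Locate the extra thoracic cell immediately medial to NB3-3.** Its side matters because NB2-4 is also positive for Eagle and Msh, but lies laterally. Keep both cells outside your outline so that their transcripts are not included.
6. **Save marker states with the names.** We call the extra cell NB3-4 provisionally, and other maps use that name differently.
7. **Compare the outlined T3 and A1 cells in the same embryo.** Msh in the T3 cell alone shows that the outlines follow different cells.

Redraw any mismatched thoracic outline around the Msh-negative lateral neighbour, then run the spot counter.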